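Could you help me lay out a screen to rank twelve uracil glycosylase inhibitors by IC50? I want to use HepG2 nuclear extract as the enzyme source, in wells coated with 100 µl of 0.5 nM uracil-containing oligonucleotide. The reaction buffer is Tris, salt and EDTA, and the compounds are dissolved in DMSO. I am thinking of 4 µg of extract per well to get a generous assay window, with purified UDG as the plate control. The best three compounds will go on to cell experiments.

Add herring sperm DNA to that buffer at a final 1 µg/ml before you test any compounds. Every IC50 depends on the uninhibited reaction, and as planned yours will give very little cleavage. Without competitor DNA, HepG2 nuclear extract shows slight, erratic activity on immobilized substrate up to about 0.5 µg per well, and less above that. Your 4 µg would narrow the window, leaving you fitting curves largely to noise while the purified control performed normally. Cutting the load will not give you a usable signal either.

I would proceed in this order.

1. Put the herring sperm DNA in every reaction from the outset, including standards, blanks and vehicle controls. It raises the measured extract activity greatly and does not inhibit purified UDG.
2. Titrate the extract at 0.5, 1, 2 and 4 µg per well. With competitor, activity is proportional to load through at least 4 µg. Choose a load that gives clear cleavage within the standard curve and leaves most of the substrate uncut.
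3. Prepare a dilution series of each compound, in replicate. Hold DMSO, extract batch, load and incubation time constant.
4. On each plate, include extract with vehicle alone, enzyme-free wells, purified standards and extract on lesion-free oligonucleotide. Also run each compound without enzyme to catch interference with detection.
5. Correct for background and nonspecific cleavage, convert to activity using the standards, and calculate percent inhibition as 100 × (1 − activity with compound ÷ activity with vehicle).
6. Fit inhibition against log concentration, repeat on separate days, and rank the IC50 values with their confidence intervals. Record the buffer composition alongside them.

Use your first plate for the extract titration in the supplemented buffer, then screen all twelve compounds at the chosen load and take your three from that ranking.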